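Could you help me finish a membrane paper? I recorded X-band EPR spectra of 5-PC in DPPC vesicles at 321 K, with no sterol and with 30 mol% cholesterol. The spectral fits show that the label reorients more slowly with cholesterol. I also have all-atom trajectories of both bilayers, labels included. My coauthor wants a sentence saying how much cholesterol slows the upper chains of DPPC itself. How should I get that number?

Take it from the unlabelled lipids in your trajectories, because they may hardly slow at all. In simulated fluid DPPC, expect cholesterol to raise carbon-5 order strongly with little change in effective correlation time, even as the nitroxide slows about twofold.

Define the host axis as the cross product of the two C–H bonds at sn-2 carbon 5, and the probe axis as that of the two N–C bonds. Normalise each and calculate C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, where P2(x) = (3x² − 1)/2. Confirm a plateau, then fit:

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Report the order S and the time wτ1 + (1 − w)τ2 separately for each species and composition. Your coauthor needs the ratio of the two host times. Do not derive it from S through a cone model with fixed diffusion, which predicts a spurious speed-up.

Findings differ between laboratories, so check your probe trajectories against your spectra and your host times against NMR relaxation.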